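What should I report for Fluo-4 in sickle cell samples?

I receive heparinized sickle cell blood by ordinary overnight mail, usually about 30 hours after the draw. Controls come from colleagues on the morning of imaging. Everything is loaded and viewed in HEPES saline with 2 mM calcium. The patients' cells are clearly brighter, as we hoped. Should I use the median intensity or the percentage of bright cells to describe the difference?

Brighter cells can arise from disease or from a warm night in the mail. In heparin or EDTA at ambient temperature, red cells burn through glucose, lose ATP and become calcium-leaky. Only your patients' blood traveled, so neither statistic separates these causes.

Collect again in properly filled citrate-phosphate-dextrose-adenine (CPDA) tubes, shipped unfrozen at 4°C alongside a control drawn the same way. Don't worry about the citrate, since chelators leave fresh baselines almost unchanged. Energy supply and sound membranes look more important, and either CPDA or cold keeps the signal steady for some three days.

Keep glucose and calcium in your wash and loading buffers, and standardize the wait once the signal plateaus. Check hemolysis too, since your most abnormal cells may burst first.

Labs don't all get the same results, and sickle cells may decline faster. Split some patient and control draws, read them fresh and after one, two and three days of chilled, occasionally shaken storage, and divide by the fresh values. Ship only if that change is much smaller than the disease effect.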